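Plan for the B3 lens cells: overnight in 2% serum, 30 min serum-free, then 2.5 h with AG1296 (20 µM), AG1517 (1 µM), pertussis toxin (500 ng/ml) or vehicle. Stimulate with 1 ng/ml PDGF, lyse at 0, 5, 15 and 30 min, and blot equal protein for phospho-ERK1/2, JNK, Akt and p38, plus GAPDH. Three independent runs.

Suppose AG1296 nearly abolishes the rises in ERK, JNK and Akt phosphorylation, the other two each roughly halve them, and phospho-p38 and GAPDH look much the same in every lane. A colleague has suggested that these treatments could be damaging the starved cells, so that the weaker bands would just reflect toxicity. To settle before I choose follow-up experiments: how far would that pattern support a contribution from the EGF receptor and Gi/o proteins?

Let's imagine that our follow-up finds no role for the EGF receptor or Gi/o, even though these blots looked clean, and work back to what could have fooled us.

We can start with toxicity. Equal protein loading and GAPDH would hide some cell loss, so they offer little reassurance. But to explain the result, about three hours of treatment would have to disable roughly half the signalling capacity of the cells we harvest, and do so with two unrelated agents. Injury on that scale would usually raise phospho-p38 or basal phospho-JNK and cause rounding. We have steady p38, mild starvation and cells that still respond to PDGF, so toxicity is unlikely.

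What our controls cannot see is where each agent acts. If AG1517 inhibited the PDGF receptor directly, we would get the same blot. However, AG1517, also called PD153035, is a very potent ErbB family inhibitor with little activity against the PDGF receptor at 1 µM. Pertussis toxin's binding subunit can signal independently of Gi/o, but generally at microgram per ml concentrations, and it tends to stimulate. With only 2.5 hours of exposure, incomplete Gi/o inactivation is more plausible, and that would make us underestimate the contribution.

So the pattern gives us reasonable pharmacological evidence that the response depends on PDGF receptor kinase, and that EGF receptor activity and Gi/o both contribute to full ERK, JNK and Akt activation. It does not tell us whether PDGF recruits them or their basal activity is permissive, and two halvings need not mean two separate branches. We can go ahead by measuring PDGF-induced phosphorylation of both receptors with each inhibitor, combining AG1517 with pertussis toxin to look for a shared route, and confirming with EGF receptor knockdown.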